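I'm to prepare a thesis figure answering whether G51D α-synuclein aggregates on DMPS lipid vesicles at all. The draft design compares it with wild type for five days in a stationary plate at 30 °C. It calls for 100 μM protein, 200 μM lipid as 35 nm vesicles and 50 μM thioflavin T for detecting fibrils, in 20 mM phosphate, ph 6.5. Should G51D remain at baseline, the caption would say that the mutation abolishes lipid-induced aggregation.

That caption would be wrong, because five days falls inside G51D's quiet period. With this recipe it shows nothing for about a week, is only beginning to climb at 200 hours, and has some 50 or more times the wild-type fluorescence at 400. What sets off the rise is unsettled, but I don't need the cause to choose a duration.

I need 400 hours of readings at 20-minute intervals. Both proteins get three wells with lipid and three without, in a nonbinding plate with foil and 0.01% sodium azide. I'll add E46K, another late riser, as a positive control. A plate with no late rise then means troubleshooting and repeating.

I must also check the detector's range, and my first try will be a gain that leaves wild type's plateau under 1% of it. When G51D climbs, I'll rule out evaporation and degradation, look for fibrils by electron microscopy and repeat with independently purified protein. I won't translate brightness into fibril mass. The figure will show the entire 400-hour trace.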